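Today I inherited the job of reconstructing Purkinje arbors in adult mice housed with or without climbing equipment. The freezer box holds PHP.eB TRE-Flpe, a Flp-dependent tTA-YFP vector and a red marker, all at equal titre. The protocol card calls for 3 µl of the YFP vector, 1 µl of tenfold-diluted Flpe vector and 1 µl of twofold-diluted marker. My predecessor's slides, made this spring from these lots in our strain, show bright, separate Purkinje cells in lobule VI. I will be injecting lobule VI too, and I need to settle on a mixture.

The fraction of infected cells that light up depends on cell type, since leaky Flpe has to recombine an amplifier before feedback can begin. Genome copy number, promoter activity and TRE leakiness all affect that step. I would therefore be worried if this card had been written for hippocampus, where suitable mixtures contain 30–300 times less driver than Purkinje cells need. I would also hesitate if it told me to dilute everything together.

Neither applies. With equal titres, the driver:amplifier ratio is (1 ÷ 10) ÷ 3, or 1:30, and the amplifier makes up 60% of the mixture. More to the point, the slides show that these very stocks work in the cells, lobule and strain I am about to use. Another dilution series would spend mice on a question that is already answered.

I will follow the card as written for both housing groups, inject about 250 nl and look at native fluorescence after three weeks. Then I will trace complete, separable arbors a little away from the injection centre.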